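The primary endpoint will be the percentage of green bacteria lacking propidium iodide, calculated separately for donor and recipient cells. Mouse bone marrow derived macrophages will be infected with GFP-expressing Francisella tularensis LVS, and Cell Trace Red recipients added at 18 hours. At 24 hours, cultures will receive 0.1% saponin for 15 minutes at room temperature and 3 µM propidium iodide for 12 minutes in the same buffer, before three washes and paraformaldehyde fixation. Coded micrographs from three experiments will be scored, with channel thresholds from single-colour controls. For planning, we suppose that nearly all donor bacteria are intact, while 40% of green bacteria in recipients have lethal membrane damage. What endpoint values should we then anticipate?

Saponin permeabilises cholesterol-containing host membranes, including those around vacuoles, while sparing bacterial membranes. Propidium iodide can therefore reach both cytosolic and enclosed bacteria, but enters only damaged ones. Staining and washing precede fixation, so fixation damage should not create positives. Fully lysed bacteria may lose GFP and go uncounted, but both the endpoint and the assumed 40% refer only to green bacteria, so this does not alter the prediction.

We therefore anticipate values near 100% in donors and about 60% in recipients. This gap of roughly 40 percentage points will be read as more frequent membrane damage among the green bacteria in recipient cells.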